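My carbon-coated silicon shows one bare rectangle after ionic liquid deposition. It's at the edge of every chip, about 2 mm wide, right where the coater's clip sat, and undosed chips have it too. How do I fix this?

The clip almost certainly masked that patch during carbon coating, leaving native oxide that the liquid wets differently. Since undosed chips have it too, your deposition isn't at fault.

- For the next batch, hold the chips from underneath with a small piece of vacuum-compatible carbon tape, or lay them flat without a clip if the coater deposits downward.
- If you must use the clip, coat an oversized piece and cleave off the masked edge.
- Existing chips should be fine if you measure near the center, a millimeter or two clear of the boundary. For SEM, ground them through the coated area.

Keep one clipped, undosed chip, because an AFM scan across that edge gives you the carbon thickness if the step is sharp enough.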